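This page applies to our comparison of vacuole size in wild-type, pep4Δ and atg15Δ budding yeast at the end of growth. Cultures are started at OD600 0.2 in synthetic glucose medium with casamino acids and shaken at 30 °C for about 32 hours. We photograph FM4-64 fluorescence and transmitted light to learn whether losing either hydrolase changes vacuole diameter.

1. Verify early stationary phase on a growth curve, because dye reaches the vacuole much later at this stage.
2. Stain for 5 minutes at 2 µM, then wash. Keep cells in their own spent medium throughout, since fresh medium can disturb vacuolar membrane protein internalization.
3. **Chase wild type for about 3 hours at 30 °C.** The 30 minutes used for log-phase cells would label compartments along the route.
4. **Determine each mutant's chase separately.** Both deliver dye more slowly, and puncta remaining at 3 hours can pass for tiny vacuoles. Score rims against surface or punctate signal at 3, 4 and 5 hours, and select the first time that reliably agrees with transmitted light. This check matters because the timings are approximate and longer chases remain unvalidated.
5. Start longer chases earlier, so that all cells are equally old when photographed. Give extra wild type the longest chase to reveal any effect of the incubation.
6. Where labelling stays partial, state the fraction affected and measure diameters by transmitted light, because red signal alone cannot identify those vacuoles.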